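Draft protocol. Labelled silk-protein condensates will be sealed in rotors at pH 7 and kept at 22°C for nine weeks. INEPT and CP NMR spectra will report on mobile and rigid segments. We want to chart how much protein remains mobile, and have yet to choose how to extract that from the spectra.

Comments. Your readout multiplies amount by signal per unit, so either can drive it. Drug-arrested tumour spheroids, for instance, can stain slightly brighter yet fluoresce less overall, being smaller. Here, livelier chains could exaggerate the mobile pool.

Ageing protein droplets can gain INEPT intensity and sharpness despite accumulating solid, probably through faster tumbling of what stays liquid. Reports vary, so test this for silk:

1. Record both spectra immediately and throughout two days, since solid can form within hours.
2. Continue beyond the CP plateau, fitting separate curves and allowing INEPT to rise.
3. Measure proton and carbon T2, and divide INEPT areas by exp(−tH/T2H − tC/T2C), using your total transfer delays tH and tC.
4. Check parallel samples for proteolysis and dissolution.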